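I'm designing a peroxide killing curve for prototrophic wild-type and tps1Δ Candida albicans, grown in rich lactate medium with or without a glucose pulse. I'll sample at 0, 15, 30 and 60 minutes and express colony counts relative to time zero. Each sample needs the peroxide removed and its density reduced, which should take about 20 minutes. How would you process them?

The step to choose carefully is the one intended to stop the experiment. Cells keep responding while we try to preserve their state, so the stopping procedure can write itself into the result. People who stall ribosomes with drugs meet this: too harsh a treatment reduces the association they hoped to capture, probably because translation initiation shuts down.

For you, that step is the wash and dilution. The obvious liquid is PBS, but lactate-grown tps1Δ cells lose viability in it within 20 minutes, apparently from hypoosmotic shock. Counts would be low, and if peroxide or glucose changed that loss, the curves could exaggerate or hide protection.

Time zero corrects for dilution deaths only if the same fraction dies at every time point, so aim to prevent them. Use sterile 1 M sorbitol for the quench, wash and all dilutions, treating the wild type identically. Make tenfold steps of 100 µl into 900 µl and plate promptly, including less dilute tubes at late times. Beforehand, compare 20-minute holds in sorbitol, PBS and growth medium, using both strains, with and without glucose and peroxide. Go ahead if sorbitol's counts match those from medium in every group.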